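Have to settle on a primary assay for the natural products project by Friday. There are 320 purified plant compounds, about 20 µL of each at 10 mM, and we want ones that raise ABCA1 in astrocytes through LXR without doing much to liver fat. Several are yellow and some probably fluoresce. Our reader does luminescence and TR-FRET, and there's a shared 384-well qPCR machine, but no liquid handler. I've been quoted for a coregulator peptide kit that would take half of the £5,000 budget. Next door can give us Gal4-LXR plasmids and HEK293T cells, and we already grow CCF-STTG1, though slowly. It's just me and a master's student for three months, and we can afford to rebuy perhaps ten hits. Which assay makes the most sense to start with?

Start with the Gal4-LXR luciferase assay in HEK293T and skip the kit. It's cheap, manageable by hand and largely unaffected by fluorescence, whereas coloured compounds can upset TR-FRET and the kit would consume your follow-up money.

1. Spend two weeks optimising LXRβ and LXRα with a UAS reporter and Renilla control. Transfect in bulk, then plate with a multichannel, aiming for Z′ around 0.5 with 1 µM T0901317.
2. Screen at 10 µM and 0.1% DMSO for 24 hours. Duplicates against both isoforms take sixteen 96-well plates and about 1 µL of each stock via an intermediate dilution. Price the luciferase reagent first.
3. Run dose responses on the best 20 to 30, with a Gal4-only control, since some plant compounds stabilise luciferase. Keep partial agonists, which may spare the liver.
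4. Measure ABCA1 by qPCR in CCF-STTG1, and SREBP-1c and FASN in HepG2, alongside vehicle and T0901317. Include close analogues individually, since LXR ligands sharing a scaffold can move ABCA1 in opposite directions. Favour compounds with the widest separation, because LXRβ preference alone doesn't guarantee it.
5. Rebuy the best ten, confirm that an LXR antagonist such as GSK2033 blocks ABCA1 induction, and measure HepG2 triglyceride. Compare against GSK2033 alone, since it can lower basal ABCA1.

Start expanding CCF-STTG1 now so they're ready by week five. Gal4 can miss compounds that activate LXR indirectly, so if hits are scarce, fall back on ABCA1 qPCR in those cells using pools of four compounds.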